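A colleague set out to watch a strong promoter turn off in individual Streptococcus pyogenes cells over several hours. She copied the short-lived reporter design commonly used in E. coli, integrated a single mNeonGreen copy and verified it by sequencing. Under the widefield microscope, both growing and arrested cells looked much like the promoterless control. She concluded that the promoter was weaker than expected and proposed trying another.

Suspect the degradation tag before replacing the promoter. The customary ssrA ending, ASV, makes single-copy mNeonGreen almost invisible in S. pyogenes even with strong expression. She should rebuild with the species' own full tag ending in LDD. Though often considered non-degradable, LDD loses about half its signal within three hours of a translation block and keeps cells visible. The evidence is limited, so she should check brightness against untagged and promoterless strains at the same site, then confirm decay by blocking translation. Shutdown should appear as gradual dimming.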